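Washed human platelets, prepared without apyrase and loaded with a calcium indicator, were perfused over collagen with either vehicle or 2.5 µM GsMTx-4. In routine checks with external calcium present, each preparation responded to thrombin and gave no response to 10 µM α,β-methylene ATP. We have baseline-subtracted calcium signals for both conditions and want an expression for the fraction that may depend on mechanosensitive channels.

Write the vehicle signal, approximately, as C = R + M + P, where R resists GsMTx-4, P comes from P2X1, and M is the other drug-sensitive signal. GsMTx-4 removes M and about 40% of P, so the treated signal G satisfies C − G ≈ M + 0.4P. Where P2X1 works, as in whole blood, isolating M requires NF449 in both arms. These apyrase-free platelets do not respond to the P2X1 agonist, so P = 0 and C − G = M. Calculate 100 × (1 − G/C) as usual, and report it as the P2X1-independent, GsMTx-4-sensitive percentage.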